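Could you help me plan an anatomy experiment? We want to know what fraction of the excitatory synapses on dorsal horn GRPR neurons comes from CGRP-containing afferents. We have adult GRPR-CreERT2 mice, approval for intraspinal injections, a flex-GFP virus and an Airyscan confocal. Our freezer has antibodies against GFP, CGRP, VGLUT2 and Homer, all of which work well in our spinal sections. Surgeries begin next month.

Most people would fill the cells and count Homer puncta, but that undercounts on GRPR neurons. Many of their synapses stain too faintly to score, even beside brightly stained ones, which could push your CGRP fraction up or down.

Mark the synapses with virally expressed PSD95 instead. Put about 5 × 10⁹ genome copies of AAV9-hSyn-flex-PSD95-tagRFP and 2.6 × 10⁸ of AAV8-CAG-flex-GFP in each 300 nl lumbar injection. Give tamoxifen four to five days later and perfuse around day 18. Stain for GFP and CGRP, keeping the red channel free.

With CGRP switched off, select red puncta inside green dendrites, at least 100 per region in several regions and sections from each mouse. Switch CGRP on and calculate the contacted proportion. Sample the full depth of the dendrites, since the CGRP-rich zone alone would exaggerate this input.

The tag may miss some sites, and overexpression can alter synapses. Use your VGLUT2 antibody to check for presynaptic partners, and inject some mice with GFP alone to compare spine density.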